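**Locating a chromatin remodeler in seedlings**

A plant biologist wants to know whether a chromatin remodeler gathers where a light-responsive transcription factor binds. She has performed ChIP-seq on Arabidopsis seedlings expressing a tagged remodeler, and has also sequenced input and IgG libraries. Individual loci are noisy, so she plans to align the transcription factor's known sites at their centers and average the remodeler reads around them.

Compare ChIP reads per input read at the binding sites with the same quantity at unbound sites. Accessible chromatin can yield extra DNA before any antibody is added, probably because it fragments and is recovered more readily. This alone can raise an averaged profile two- to threefold. Mappability correction leaves the bias intact, unbound sites need not share it, and sparse IgG libraries may look flat.

1. Use input from the same seedlings, prepared by the same protocol and sequenced to similar depth. Process all libraries identically, deduplicate replicates before pooling, and count each read once at its midpoint.
2. Pair each site with an unbound position at the same gene, equally far from a corresponding landmark.
3. Sum reads in each bin to obtain ChIP and input counts at test sites (Ct, It) and controls (Cc, Ic). Plot all four, widening bins if input is sparse.
4. Plot Ct/It and Cc/Ic, and calculate R = (Ct/It)/(Cc/Ic). Library sizes cancel.
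5. Apply Fisher's exact test to [[Ct, It], [Cc, Ic]] in each bin. For a local peak, likewise compare the center with two flanks of the same combined width.
6. Shuffle test and control labels, keeping each site's ChIP and input together, until the fraction of bins with P < 0.01 stabilizes. Tighten the threshold if it clearly exceeds 1%.
7. Check that a known target remains enriched after normalization.

When R is near one, report no detectable enrichment beyond input, although a few loci may still be bound. A higher value does not establish occupancy, since active promoters and highly transcribed genes can appear enriched without the target protein. First see whether an input dip explains it. Then show that enrichment disappears with the same antibody in untagged seedlings, or confirm binding independently. Measure the bias afresh for every dataset and site class.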